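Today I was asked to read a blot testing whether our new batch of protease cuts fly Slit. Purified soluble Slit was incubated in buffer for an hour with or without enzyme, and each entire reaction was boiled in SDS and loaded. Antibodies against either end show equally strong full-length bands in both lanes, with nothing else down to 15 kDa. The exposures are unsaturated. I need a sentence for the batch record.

I should record "no detectable cleavage under these conditions." With embryo lysates, a missing C-terminal band couldn't support that, because the fragment might stay with discarded matrix. Labs differ for unexplained reasons, seeing it near 80 kDa untreated or near 40 kDa after collagenase. There I'd check for myself, examining both sizes, the N-terminal fragment, the medium and the pellet, then trying digestion. These tubes contained no matrix, however, and everything reached the gel. Both sizes are covered, no N-terminal product appeared, and the starting band held steady. I'll write the entry.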